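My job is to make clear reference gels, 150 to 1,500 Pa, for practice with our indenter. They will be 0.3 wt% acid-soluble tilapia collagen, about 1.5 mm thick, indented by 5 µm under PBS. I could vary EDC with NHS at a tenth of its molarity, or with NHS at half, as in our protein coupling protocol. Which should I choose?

Sensing the dish through the gel is no concern when the probe travels less than one percent of the thickness. I'm less comfortable borrowing a proportion from a different task. A recipe meant simply to join things together need not offer graded control over a bulk property.

Our coupling protocol never had to provide that control, and in this collagen its ratio of 0.5 makes stiffness nonlinear in EDC. That is an empirical fact with no established explanation. Trainees could end up blaming their technique for oddly spaced standards.

I'll take 0.1, which gives a steady rise followed by a plateau. EDC at 22, 50 and 100 mM, with NHS at 2.2, 5 and 10 mM, should yield roughly 145, 780 and 1,490 Pa. I'll skip 10 mM EDC, as that gel would be unstable. The collagen stays at pH 3 until mixing on ice, with equal salt throughout and no neutralizing buffer. After setting overnight at 25 °C, spare gels go on the rheometer before I write any labels.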